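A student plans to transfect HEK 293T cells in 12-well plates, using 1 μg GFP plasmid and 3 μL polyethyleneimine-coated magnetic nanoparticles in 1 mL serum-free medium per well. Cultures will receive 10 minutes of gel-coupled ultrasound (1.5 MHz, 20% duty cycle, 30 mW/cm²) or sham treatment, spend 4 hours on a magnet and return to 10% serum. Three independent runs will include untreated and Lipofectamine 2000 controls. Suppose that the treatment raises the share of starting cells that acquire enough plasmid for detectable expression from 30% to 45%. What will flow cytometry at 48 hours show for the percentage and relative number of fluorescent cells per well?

Flow cytometry measures the surviving descendants of the starting cells, so a misleading result would most plausibly arise between uptake and harvest. Untreated and Lipofectamine controls could look normal while ultrasound killed or detached cells, raising the fluorescent percentage without raising the number. Cancelling a 1.5-fold gain would require losing a third of the positive cells. This exposure corresponds to a mechanical index of roughly 0.05 or less, well below that expected for damaging cavitation, with little heating. Such a loss is unlikely, and nanoparticle exposure and serum withdrawal are shared with the sham.

Division could also shift the proportions, since expressing cells may grow more slowly or dilute their plasmid. However, these carriers deliver many copies and GFP is stable, so daughters generally remain detectable over two divisions. Even if positive cells left 20% fewer descendants, the readings would be roughly 26% and 40%, preserving the contrast.

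Flow cytometry should therefore show about 30% fluorescent cells after sham treatment and about 45% after ultrasound, perhaps slightly less in both. Total cell numbers should be similar, giving about 1.5 times as many fluorescent cells per treated well, measured with counting beads or a known acquisition volume.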